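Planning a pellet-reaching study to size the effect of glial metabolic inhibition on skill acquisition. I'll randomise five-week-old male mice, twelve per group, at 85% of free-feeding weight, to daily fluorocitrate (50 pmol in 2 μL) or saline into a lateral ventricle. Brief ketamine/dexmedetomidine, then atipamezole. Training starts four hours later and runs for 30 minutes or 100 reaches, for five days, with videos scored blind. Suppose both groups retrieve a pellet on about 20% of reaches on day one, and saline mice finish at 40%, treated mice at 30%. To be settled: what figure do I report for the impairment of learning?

Learning here is the improvement from each animal's own starting level. Saline mice go from 20% to 40%, a gain of 20 percentage points, and treated mice go from 20% to 30%, a gain of 10. Dividing the final scores would give a 25% deficit, but those scores include the success both groups had at the outset, so that ratio understates the effect on acquisition.

Could treated mice simply be reaching badly while the drug is active? They are already dosed on day one and match the controls, with room to score lower, which argues against an acute motor deficit of this size. A deficit that builds up with repeated dosing isn't strictly excluded, but nothing in these numbers points to one. Success is scored per reach, so making fewer attempts would not in itself lower the score.

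Daily anaesthesia also deserves a thought, because atipamezole reverses only the dexmedetomidine. Mice clear ketamine quickly, however, and four hours allows several half-lives. Both groups also share the anaesthetic, the injections and the food restriction. These may lower the overall rate of learning, but the saline group already carries that cost.

For the analysis, the mouse is the unit, with twelve per group. I'll calculate each animal's gain from day one to day five and compare the groups, using a mixed model across all five sessions to describe the curves. The confidence interval belongs on the difference in gains, and needs the individual data. The ratio of gains will be less precise because its denominator is also estimated.

The figure to report is **a 50% reduction in improvement over five days: a gain of 10 percentage points with fluorocitrate against 20 with saline**, an absolute difference of 10 points.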